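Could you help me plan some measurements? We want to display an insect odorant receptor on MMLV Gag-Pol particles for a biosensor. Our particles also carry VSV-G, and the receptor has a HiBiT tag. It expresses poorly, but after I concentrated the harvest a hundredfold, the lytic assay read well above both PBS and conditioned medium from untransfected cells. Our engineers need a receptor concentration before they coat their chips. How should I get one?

First find out how much of that light belongs to the receptor. Concentrating the harvest also concentrated the particles, which can produce lytic assay signal without any tag. PBS and conditioned medium cannot expose this contribution. Its size in your material is unknown, so I would proceed as follows.

1. Prepare a fresh tagged batch beside three independent batches carrying untagged receptor, and concentrate them all alike.
2. Determine each batch's p30 content by ELISA.
3. Put neat, 1:10 and 1:100 samples on a single plate with buffer and HiBiT standards.
4. Deduct buffer and keep the readings in the linear range. Receptor signal equals tagged reading − untagged reading × (tagged p30 input/untagged p30 input).
5. Require that difference to exceed three standard deviations among the untagged batches at the same input, and then read it off the standard curve.

If it falls short, tell the engineers that the receptor was undetected above particle background. If it passes narrowly, verify it with a receptor immunoblot before they use any chips.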